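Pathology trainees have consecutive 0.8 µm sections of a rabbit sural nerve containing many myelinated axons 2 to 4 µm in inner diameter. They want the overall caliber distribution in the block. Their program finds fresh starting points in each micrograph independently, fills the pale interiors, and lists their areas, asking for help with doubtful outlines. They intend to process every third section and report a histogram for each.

**What should they do?** They should process every third section as intended, check the outlines, and calculate diameters as 2√(area/π).

**When would that spacing backfire?** It backfires when software carries starting points between images of axons under about 4 µm. Longer steps cause so many misses that total corrections increase.

**Why is it acceptable here?** Their program locates axons afresh in each image, and histograms require no links between sections. Spacing cannot affect the failure rate within an image, so processing fewer images means fewer corrections.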